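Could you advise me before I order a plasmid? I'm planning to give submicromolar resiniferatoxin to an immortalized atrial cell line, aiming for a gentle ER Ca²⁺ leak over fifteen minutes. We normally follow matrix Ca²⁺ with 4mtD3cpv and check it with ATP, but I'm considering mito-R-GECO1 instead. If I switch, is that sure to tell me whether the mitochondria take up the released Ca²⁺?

No, but you should use it. With 4mtD3cpv alone, you risk a flat drug trace that looks trustworthy because ATP works. Mito-R-GECO1 can show a rise in that situation in transformed H9c2 cells, probably because it binds Ca²⁺ more tightly. The ranking might differ in your atrial line, and a matrix pH shift could contribute to its signal.

Start by using an ER sensor to establish release and its time course, working upward from nanomolar resiniferatoxin. Then record the two mitochondrial probes on sister coverslips, testing ATP separately. Pair the mito-R-GECO1 runs with a full fifteen-minute vehicle recording, since you lose ratiometric correction for drift, and with a matrix pH control.

If 4mtD3cpv detects the leak, keep using it. If only mito-R-GECO1 responds, claim uptake after showing that pH cannot account for the rise or that blocking the mitochondrial Ca²⁺ uniporter abolishes it. If both respond only to ATP despite confirmed release and dose titration, report no detectable transfer.

Order the plasmid, and keep your old probe for resting levels and large transients.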